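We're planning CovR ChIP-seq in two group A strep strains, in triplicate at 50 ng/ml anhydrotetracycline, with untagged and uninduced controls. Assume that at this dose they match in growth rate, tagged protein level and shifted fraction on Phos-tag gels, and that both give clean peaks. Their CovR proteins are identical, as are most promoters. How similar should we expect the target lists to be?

Antibody cross-reaction is the common worry, but your untagged controls will expose those peaks.

A single-dose comparison does rely on equal protein meaning equal activity, which can fail when cells activate different proportions of it. With CovR, a roughly fivefold phosphorylation gap can hide shared sites in either strain, and calls for low and high induction in both. Labs disagree on how general that is, so the thing to check is the phosphorylated fraction. Your matching Phos-tag shifts are that check, and with abundance also equal, there is no gap for another dose to bridge.

Expect largely overlapping lists over the conserved DNA, with some disagreement near the cutoff. Go ahead at your one dose, apply identical thresholds, and compare enrichment at corresponding sites. Where a clear difference replicates, look for an absent gene or an altered promoter.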